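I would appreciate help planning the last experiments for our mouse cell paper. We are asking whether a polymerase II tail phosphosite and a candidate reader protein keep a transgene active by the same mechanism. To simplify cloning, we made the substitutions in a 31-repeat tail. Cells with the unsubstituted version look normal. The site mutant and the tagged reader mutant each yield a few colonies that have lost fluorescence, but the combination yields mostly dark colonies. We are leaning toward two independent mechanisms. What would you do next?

Test the combination with all 52 native repeats before choosing a model. Your cells carry three changes: the site, the reader and the tail length. Truncation can turn epistasis into strong synergy even if its control looks normal and the site mutant alone behaves identically at both lengths.

Synthesize a full-length tail with the site substituted throughout, and install it at the endogenous locus. Compare all eight combinations of length, site and reader genotype. The short, unsubstituted tail with the mutant reader will reveal whether truncation alone drives the interaction.

At each length, take single-mutant dark fractions a and b. With negligible background, independence predicts a + b − ab and epistasis about max(a, b). Report uncertainty across biological replicates.

Epistasis at 52 repeats supports one pathway. Persistent synergy makes separate contributions more plausible, although partial-function alleles within one pathway can synergize too. Check a second phenotype, and pair the tagged wild-type reader with every tail.

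Evidence for this reversal comes from one yeast protein pair, so only your full-length cells can show whether it happens here.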